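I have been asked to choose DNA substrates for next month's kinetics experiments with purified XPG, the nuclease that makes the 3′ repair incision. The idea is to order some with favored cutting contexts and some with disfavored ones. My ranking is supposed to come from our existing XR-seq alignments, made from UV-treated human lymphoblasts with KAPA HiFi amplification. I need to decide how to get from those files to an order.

I should screen the downstream flanks before ranking anything. For each read length, I'll count how often the next three genomic bases, respecting strand, match our adapter's first three. If short reads clearly exceed the chance rate of about 1–2%, I'll remove matching reads across all lengths and filter the background identically.

My concern is that KAPA HiFi can amplify unligated fragments by mispriming on those bases inside the insert. Trimming then deletes them, pulling the apparent cut toward the lesion. Raw counts could have me ordering substrates that reflect our primer's preference instead of XPG's.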